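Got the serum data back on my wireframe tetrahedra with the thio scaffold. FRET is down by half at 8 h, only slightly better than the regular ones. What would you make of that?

First check what share of the PCR's dNTPs was alpha-thio. Around 15 to 20% can roughly double the surviving fraction, while 10% barely protects. By 35% folding suffers, and misfolded cages degrade readily, even with extra staples. The optimum may vary by design, so compare 0, 10, 15, 20 and 35% by AFM and serum survival.

Even then, protection is partial, since unsubstituted linkages remain cleavable and the staples are ordinary DNA with exposed ends. If your dyes sit on staples, FRET can also fall while the cage is largely intact.

Low magnesium could be loosening both versions too. Run 0, 2, 8 and 24 h samples on a gel, in medium with and without serum. Loss without serum points to salt, loss only with serum to nucleases, and a surviving band with falling FRET to the reporter.

For nucleases, put two or three phosphorothioates at each staple end, starting with the dye strands. Oligolysine-PEG coating is the fallback and helps with low salt too. Use one serum lot throughout, since activity varies.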